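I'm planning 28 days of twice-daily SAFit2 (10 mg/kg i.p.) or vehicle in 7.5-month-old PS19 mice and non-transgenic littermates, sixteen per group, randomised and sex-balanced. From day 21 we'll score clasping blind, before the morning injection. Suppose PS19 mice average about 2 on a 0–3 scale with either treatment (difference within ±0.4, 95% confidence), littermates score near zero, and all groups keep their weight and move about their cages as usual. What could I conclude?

Let's start with timing. A roughly 30 g mouse receives 0.3 mg per dose, and we score perhaps 12 to 16 hours after the last one. Acute effects on activity or anxiety should be near their lowest then, whereas any slowing of degeneration should persist. Could a lingering effect hide a benefit? It would have to add around half a point in PS19 mice while leaving littermates near zero and cage activity normal. That is unlikely for a reflex elicited by brief tail suspension.

Next, have we run out of scale? A mean of 2 leaves two points for improvement and one for worsening, and the littermates show that some 40 injections do not themselves cause clasping. Our 0.4-point bound is about a fifth of the deficit, so a substantial rescue would have shown.

We can conclude that PS19 mice have a clear clasping deficit, and that three to four weeks of this regimen, begun at 7.5 months, does not change it by more than about 0.4 points. The drug also appears grossly well tolerated. This is an informative negative result, although it leaves open smaller effects, earlier or longer treatment, and effects on memory or tau pathology.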